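A measurement of size cannot separate two things that appear equally large, and we usually see the one we were looking for.

In plants with several related genomes, a PCR meant to detect an uninterrupted gene may copy a same-sized stretch of a related gene when both true copies carry insertions. The plant then seems to retain an intact copy. Sequencing the product exposes the substitution, which length alone could never reveal.

Exercise

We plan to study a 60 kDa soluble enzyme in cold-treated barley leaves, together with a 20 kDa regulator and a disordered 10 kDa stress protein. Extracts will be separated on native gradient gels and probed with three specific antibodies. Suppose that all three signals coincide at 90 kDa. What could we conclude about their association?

Solution

Identity again rests on a band of the anticipated size. The trimer corresponds to the intact gene, and other assemblies with that mobility correspond to its relative. An enzyme–regulator pair overlapping a stress-protein oligomer would give all three signals, leading us to invent a contact. Unlike the PCR product, this band cannot be settled by sequencing, since both explanations contain the same proteins.

We could therefore conclude only that they co-migrate. The disordered human protein SDHAF4 can self-associate at about 100 kDa while its complexes with SDHA run near 150, well above their masses. Laboratories disagree about those positions, and for barley this is only grounds for checking.

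Run each purified component in a dilution series on native and SDS gels. A ladder that collapses in SDS suggests self-association. Run verified, reconstituted pairs and trimer beside the extract, and probe whole lanes. Assign the trimer only if its standard matches the band and co-immunoprecipitation supports binding.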